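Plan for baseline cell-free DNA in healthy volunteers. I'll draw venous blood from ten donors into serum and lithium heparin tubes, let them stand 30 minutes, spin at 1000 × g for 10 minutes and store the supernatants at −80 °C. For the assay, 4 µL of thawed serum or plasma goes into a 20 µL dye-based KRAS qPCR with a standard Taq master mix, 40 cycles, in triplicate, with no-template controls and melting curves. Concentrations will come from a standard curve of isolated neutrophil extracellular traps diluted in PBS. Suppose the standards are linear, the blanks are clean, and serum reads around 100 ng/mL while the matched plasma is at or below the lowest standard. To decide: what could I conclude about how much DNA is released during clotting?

Your comparison depends on DNA amplifying equally well in serum, plasma and PBS, and heparin makes that unlikely. It mimics the DNA backbone and strongly inhibits ordinary Taq. These tubes give roughly 15–30 IU per mL of plasma, so your reaction would contain about 3–6 IU/mL, well within the inhibitory range. A delay of just over three cycles would create a tenfold apparent difference, and complete failure is plausible. Linear PBS standards and clean blanks cannot reveal this because neither contains heparin.

Clotting does release leukocyte DNA, so serum probably is higher, but your plasma would read low whatever it contained. Serum proteins can also inhibit Taq at 20% of the reaction volume, making even the 100 ng/mL uncertain.

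You therefore couldn't conclude how much DNA clotting releases, either by subtraction or as a ratio. Collect EDTA or citrate plasma instead, give both plasma and serum a second, high-speed spin before freezing, and extract them identically. Spike known DNA into each matrix to check recovery, and use quantified genomic DNA standards. For existing heparin samples, try heparinase and confirm spike recovery, since heparin can survive extraction. With comparable recovery, the paired difference estimates release during your 30-minute clot.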